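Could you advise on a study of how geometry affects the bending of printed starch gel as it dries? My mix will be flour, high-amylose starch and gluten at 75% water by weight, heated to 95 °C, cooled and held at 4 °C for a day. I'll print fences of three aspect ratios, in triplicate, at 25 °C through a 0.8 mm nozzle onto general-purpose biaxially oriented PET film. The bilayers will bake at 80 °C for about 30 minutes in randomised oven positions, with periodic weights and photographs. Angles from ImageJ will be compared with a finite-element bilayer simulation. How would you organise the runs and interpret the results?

Bending comes from the strain mismatch between the layers, so it is worth asking whether the PET moves too. Although 80 °C is near its glass transition, biaxially oriented film is crystalline and heat-set at much higher temperatures, and should change by roughly a few tenths of a percent at most. A gel losing most of its 75% water tends to shrink by tens of percent. The gel therefore dominates, and the PET can be modelled as a stable elastic backing.

Put one fence of each aspect ratio in each of three bakes, keeping gel age, film size and orientation, and the delay after printing constant. Weigh and photograph side-on about every five minutes, briefly and consistently. Plot angle against both time and fraction of water lost. Calibrate the model's shrinkage and stiffness on one geometry, then predict the other two.

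Read the bending as gel shrinkage restrained by the film. Differences that disappear at equal water loss reflect drying rate, while those that persist reflect the mechanical effect of geometry.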